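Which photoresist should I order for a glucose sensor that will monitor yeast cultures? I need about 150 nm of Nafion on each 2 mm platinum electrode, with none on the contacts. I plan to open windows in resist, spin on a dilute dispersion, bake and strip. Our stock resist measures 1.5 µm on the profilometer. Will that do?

Best answer: Order something like AZ 4620 and start at 15–20 µm, roughly a hundred times your dry film. Your tenfold margin ignores the solvent. At 0.3% solids by volume, 150 nm of Nafion arrives as about 50 µm of liquid. Low resist probably stays submerged until a continuous sheet forms, which can pull pads away during stripping. Deep wells help each pad dry separately. This advice rests on one laboratory's experience with millimetre-scale devices, and thin resist is not proven to fail, so check a spare piece for missing or bridged pads.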